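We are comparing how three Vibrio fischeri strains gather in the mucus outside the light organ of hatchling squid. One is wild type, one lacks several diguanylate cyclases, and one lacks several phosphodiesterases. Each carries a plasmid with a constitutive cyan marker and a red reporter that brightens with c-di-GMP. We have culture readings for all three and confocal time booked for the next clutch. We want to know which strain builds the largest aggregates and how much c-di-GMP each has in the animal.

Most people would first take area from cyan and c-di-GMP from red in the same squid. To see why that can fail, follow how the image arises.

An aggregate reflects both the strain and whatever its plasmid does to it. Reporter production rises with c-di-GMP, so identical plasmids can have unequal side effects. The strain that induces the sensor most may form small, loose groups when it would otherwise build the largest aggregates. The ranking can reverse, and the red signal then comes from disturbed cells. No channel or threshold can undo altered behavior, and good performance in culture does not exclude it.

Size therefore needs a label whose expression does not follow c-di-GMP:

1. Make a version of each strain carrying only constitutive GFP. Inoculate GFP and sensor versions into separate squid at matched doses, and image both at about three hours.
2. Take every area and count from the GFP animals, including zeros. Give them most of the clutch, since size differences can remain marginal even with around a hundred animals per strain.
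3. Compare area, number and compactness between each strain's versions, starting with the highest-signal strain. Agreement in wild type cannot validate a mutant.
4. If they disagree, use an independent label, such as constitutive mCherry, to identify the outlier.
5. Where they agree, outline aggregates in cyan and calculate relative c-di-GMP as (red − red background)/(cyan − cyan background).
6. Elsewhere, report that the level could not be measured reliably in the host. Give readings from culture and from seawater under inoculation conditions as indirect evidence.
7. To test whether a phenotype depends on high c-di-GMP, express a heterologous phosphodiesterase and look for rescue against an empty-vector control.

Evidence for the disruption is qualitative and narrow, and reporter burden is an untested explanation, so a mismatch does not prove high c-di-GMP. If every strain passes step 3, one construct can serve both purposes.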